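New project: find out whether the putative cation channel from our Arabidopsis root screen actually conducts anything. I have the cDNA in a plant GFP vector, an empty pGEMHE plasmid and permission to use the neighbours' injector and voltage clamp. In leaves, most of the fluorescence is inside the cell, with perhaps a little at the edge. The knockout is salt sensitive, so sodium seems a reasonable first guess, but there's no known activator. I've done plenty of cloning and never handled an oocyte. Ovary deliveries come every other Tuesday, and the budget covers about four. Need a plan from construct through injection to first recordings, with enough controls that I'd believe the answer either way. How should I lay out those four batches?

Use the batches for training, screening, troubleshooting and replication. Before ordering, clone untagged and GFP-tagged versions into pGEMHE, sequence, linearize after the poly(A) tract, and make capped T7 RNA, checking it on a gel.

With batch one, have the neighbours teach you collagenase treatment, injection and clamping, using water and Arabidopsis HKT1;1 as a sodium-conducting control. Inject 50 nL into stage V or VI oocytes, keep them in ND96 with gentamicin at 18 °C, and record on days two to four.

In batch two, add both constructs at 25 ng, injecting 25 cells per group to record ten. Step from −140 to +40 mV in 96 mM sodium, potassium, then NMDG. Image GFP against a membrane dye, since your leaf pattern makes intracellular retention the main risk.

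Batch three depends on that result. If there's current, look for reversal shifts with sodium concentration and test a pore mutant prepared in advance, because foreign proteins can induce endogenous currents. If it's silent at the surface, try pH changes, hypotonicity, permeant cyclic nucleotides or candidate kinases. If it's internal, try removing sorting motifs.

Batch four repeats the decisive comparison with all controls. Believe a current that appears in two frogs and disappears with a surface-expressed pore mutant. Silence only means inactive under these conditions, and without surface expression, move to vacuole patching or bilayers.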